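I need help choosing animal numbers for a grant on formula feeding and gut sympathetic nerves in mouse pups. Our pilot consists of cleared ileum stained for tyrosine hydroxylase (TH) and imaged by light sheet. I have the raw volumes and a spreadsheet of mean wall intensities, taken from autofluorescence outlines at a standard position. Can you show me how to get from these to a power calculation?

Revisit the images first, because your variance may partly reflect dissection. Apparently intact gut can lack its outer muscle and myenteric plexus, and autofluorescence outlines can include bright incoming axon bundles. Working blind, rotate 3D surface reconstructions of both channels and retain only wall with both plexuses complete. With TH visible, remove entering bundles, mucosa, and lumen, then divide summed intensity by volume. Neither bias has a known size, so compare these values with your spreadsheet. Base the power calculation on the revised between-animal variance and the smallest difference worth detecting.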